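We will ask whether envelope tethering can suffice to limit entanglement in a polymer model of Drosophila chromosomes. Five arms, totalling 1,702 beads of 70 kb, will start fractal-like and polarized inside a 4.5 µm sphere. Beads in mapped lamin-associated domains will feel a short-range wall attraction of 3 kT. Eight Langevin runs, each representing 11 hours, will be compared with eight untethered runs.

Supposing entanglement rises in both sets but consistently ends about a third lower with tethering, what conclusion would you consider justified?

Every lamin-associated bead receives the same 3 kT attraction, although real domains probably differ in their affinity for the envelope. At that strength, individual contacts are reversible, while several neighbouring beads together can hold a segment at the wall. A spread of affinities would change which segments stay longest and could shift the size of the effect.

That would matter if the aim were to predict the positions of particular loci or the exact reduction in a living nucleus. The question here, however, is whether tethering can suffice in a model, and one physically reasonable form of tethering that works is enough to answer it. Uniform affinity is therefore an appropriate simplification. Indeed, the result would show that differences among sites are not required for the effect.

The comparison also isolates the relevant variable. Both sets share the polymer, confinement, type of starting configuration and duration, so a consistent separation across eight runs per condition can be attributed to the wall attraction.

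The justified conclusion is that, in this model, envelope tethering at mapped domains is sufficient to limit the entanglement that develops from a fractal-like, polarized state, leaving it about a third lower after the equivalent of 11 hours. Since entanglement rises in both sets, tethering restrains its accumulation over that period without preventing it. The report should show both time courses and the final difference with its run-to-run uncertainty.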